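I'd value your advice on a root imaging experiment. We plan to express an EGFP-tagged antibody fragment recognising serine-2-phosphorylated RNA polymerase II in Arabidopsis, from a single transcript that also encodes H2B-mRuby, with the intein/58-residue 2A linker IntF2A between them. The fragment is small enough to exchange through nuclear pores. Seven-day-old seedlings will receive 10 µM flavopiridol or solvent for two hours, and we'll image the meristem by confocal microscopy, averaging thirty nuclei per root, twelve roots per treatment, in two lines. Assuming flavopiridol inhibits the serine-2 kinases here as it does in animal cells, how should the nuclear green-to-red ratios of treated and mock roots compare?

A probe like this reports phosphorylation through its location. Free antibody fragment exchanges between nucleus and cytoplasm, while binding to serine-2-phosphorylated polymerase holds an extra share in the nucleus. Nuclear green is therefore free probe plus bound probe. H2B-mRuby stays in chromatin, and because both proteins come from one transcript, it corrects for differences in expression between cells.

When flavopiridol blocks the kinases, phosphatases continue removing the mark and elongating polymerases finish their genes without being replaced. The released probe then spreads into the cytoplasm, lowering nuclear green. Both proteins should be fairly stable over two hours, so reduced transcription will have little effect on their total amounts, and red should hold steady.

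This depends on the two proteins being separated, since probe still joined to H2B could not leave the nucleus. However, IntF2A combines ribosomal skipping at the 2A sequence with intein self-cleavage, which trims the linker from the upstream protein, and both reactions work in plant cells. Any residual fusion would add the same fixed background to treated and mock nuclei. If, for illustration, it supplied a tenth of nuclear green, a true 30% fall would read as 27%. Most of the probe would have to remain tethered to hide the response, and there is no reason to expect that here.

**The flavopiridol-treated roots should have a lower nuclear green-to-red ratio than mock roots in both lines**, with somewhat more green in the cytoplasm. The ratio will not approach zero, because free probe still occupies the nucleus, and the size of the fall may differ between lines according to how much probe is in excess of its target. Keep imaging settings identical and compare treatments within each line, using the twelve root means as your replicates.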